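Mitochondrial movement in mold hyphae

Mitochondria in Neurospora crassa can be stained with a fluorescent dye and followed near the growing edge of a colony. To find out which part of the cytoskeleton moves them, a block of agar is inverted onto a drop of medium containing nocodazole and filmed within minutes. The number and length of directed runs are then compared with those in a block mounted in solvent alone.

Persistent runs mean little until the microtubules are seen to be gone. Filamentous fungi can need far more than yeast's 50 µM: Podospora retains bundles at 175 µM and loses them promptly near 350 µM. Therefore, first mount a tubulin-GFP strain in approximately doubling doses from 30 to 350 µM, and select the lowest that eliminates bundles by filming time. Dilute freshly from 33 mM stock, keeping DMSO at about 1.1% throughout. Evidence is sparse and inconsistent between laboratories, and Neurospora may need far less, so this check is essential.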